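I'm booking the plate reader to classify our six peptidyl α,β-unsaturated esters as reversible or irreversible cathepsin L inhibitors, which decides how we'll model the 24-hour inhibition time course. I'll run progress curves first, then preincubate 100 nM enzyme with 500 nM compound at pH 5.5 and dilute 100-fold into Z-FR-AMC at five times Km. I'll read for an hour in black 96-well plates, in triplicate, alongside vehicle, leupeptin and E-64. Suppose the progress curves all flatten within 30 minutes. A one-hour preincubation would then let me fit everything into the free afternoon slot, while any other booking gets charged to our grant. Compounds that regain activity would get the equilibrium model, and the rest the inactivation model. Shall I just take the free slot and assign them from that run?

The progress curves could flatten through substrate depletion or enzyme decay, but the vehicle wells would reveal either. Genuine flattening shows that inhibition develops within 30 minutes. It does not show that the inhibited enzyme has reached its final chemical state.

During preincubation, compound is in fivefold excess, enough to occupy the enzyme if binding is tight. Cleavage of the peptide or ester could erode that excess, although nothing stated points to it. The bound complex has a more consequential route available. These esters are Michael acceptors, so an initially reversible complex can go on to form a lasting thioether with the catalytic cysteine. If that step is fast, an hour captures it. If it is slow, tight binding could flatten the curve while most of the enzyme remains recoverable. For illustration, a conversion half-life of six hours gives about 11% permanent inactivation at one hour but 94% at 24 hours. Such a compound would receive the equilibrium model for a time course dominated by inactivation.

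Dilution then leaves 1 nM enzyme and 5 nM compound. Rebinding could suppress recovery, but substrate at five times Km weakens apparent competitive affinity sixfold, largely confining that problem to inhibitors around nanomolar potency or better. Very slow release could also resemble permanence, so failure to recover means irreversible on the timescale of the read. Leupeptin and E-64 confirm that the dilution works, but neither tests whether an ester complex changes with age.

That question needs more incubation time, which costs no reader time. Six compounds and three controls, in triplicate at two preincubation times, occupy only 54 wells. Cathepsin L may lose activity overnight, so the older samples need an equally aged vehicle that retains measurable activity.

Take the free slot, but start a 24-hour preincubation the day before and read it beside the one-hour set. Assign the equilibrium model only where recovery is comparable at both ages, and the inactivation model where it is absent or declines. Slow conversion is only a risk for these compounds, but confidence is high that the one-hour run alone cannot exclude it.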